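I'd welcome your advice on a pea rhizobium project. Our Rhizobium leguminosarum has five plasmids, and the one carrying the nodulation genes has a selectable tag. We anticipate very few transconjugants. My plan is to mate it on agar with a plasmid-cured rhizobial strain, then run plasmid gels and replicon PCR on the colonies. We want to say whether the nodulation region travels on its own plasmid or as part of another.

Spread your effort over several recipient strains before you increase the colony count. Your present design shows what one cured strain ends up with, and another strain might give the opposite answer. Such dependence on the recipient occurs with a Salmonella donor carrying IncA/C and IncX1 plasmids. It isn't established for your plasmids, and different labs obtain different results, so test it directly.

Start four separate donor cultures and use a portion of each with every recipient. Sample colonies from all the crosses, size their plasmids, and run PCR for the tag and each replicon. Keep the source culture and recipient attached to every result.

A product that recurs in one strain across cultures points to a recipient effect. A product that follows one culture across strains means you need more independent matings. If the tagged plasmid arrives alone, don't call it self-transmissible on that evidence, since another plasmid could have helped it across.

Write a separate answer for each recipient, and confine the paper's claim to those strains even if all the answers match.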